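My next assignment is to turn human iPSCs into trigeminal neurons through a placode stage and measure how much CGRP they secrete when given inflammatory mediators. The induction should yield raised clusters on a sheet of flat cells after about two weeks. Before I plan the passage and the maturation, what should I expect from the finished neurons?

Most people would first pick the clusters to get clean neurons. If I do that, I should expect CGRP to largely vanish soon afterward, because sustained expression depends on keeping other cells with the placodes. What those cells contribute is unsettled. With everything replated, most neurons keep CGRP, and inflammatory soup can raise release about threefold, although that is established for just one induction and medium. I will dissociate the whole dish on day 15, keep it mixed to at least day 55, and trust no purification until I have compared it with whole cultures.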